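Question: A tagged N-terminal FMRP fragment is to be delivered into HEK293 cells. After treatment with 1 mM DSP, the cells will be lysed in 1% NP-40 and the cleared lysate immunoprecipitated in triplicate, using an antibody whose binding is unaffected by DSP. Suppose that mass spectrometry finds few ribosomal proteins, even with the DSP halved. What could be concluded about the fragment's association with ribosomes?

Model answer: Masking of the tag is the obvious concern, but this antibody tolerates the crosslinker.

More important is that only part of the sample is analysed. When recovery depends on size, the retained part misrepresents the whole. Bead cleanup of short DNA, for example, can leave the shortest strands in the discarded liquid, so that a mixture seems richer in long ones.

Here the selection runs against large material. Both doses send most of the fragment into the clearing pellet, probably by linking RNA-protein assemblies into networks. Ribosome-associated bait could therefore be gone before the antibody is added, and the result cannot show a lack of association.

Halving the dose is no test, because this fragment's soluble window happens to lie about 100-fold below standard, at 1–10 µM. Repeat near 10 µM for 30 minutes at room temperature, within a series covering 0.5–100 µM and zero. Run reducing blots of equal cell equivalents of pellet and supernatant for the bait and endogenous FMRP. Use the highest dose before either pellet-to-soluble ratio clearly rises, and verify crosslinking on a non-reducing gel.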